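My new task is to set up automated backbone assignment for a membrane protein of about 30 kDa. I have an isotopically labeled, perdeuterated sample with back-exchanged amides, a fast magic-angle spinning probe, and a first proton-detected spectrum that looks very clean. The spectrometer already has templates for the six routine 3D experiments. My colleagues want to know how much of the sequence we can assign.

A rushed answer from those six could understate what is assignable, covering perhaps a quarter of the residues, because coinciding amides leave carbon matching ambiguous. I should therefore plan one additional pair from day one. Sensitivity permitting, that means 4D (H)COCANH with (H)(CO)CACONH, to match CO and CA jointly. Failing that, it means 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, to connect successive nitrogens. Either might get me to half, after which spectra bring diminishing returns. Since that forecast is weakly supported, I will compare peak-list subsets to decide when to finish by hand.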